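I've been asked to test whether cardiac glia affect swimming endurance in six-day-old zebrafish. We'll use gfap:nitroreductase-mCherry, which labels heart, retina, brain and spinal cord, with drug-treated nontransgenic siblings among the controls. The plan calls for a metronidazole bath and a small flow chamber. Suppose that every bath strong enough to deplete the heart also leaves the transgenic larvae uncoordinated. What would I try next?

Ordinary drug toxicity comes to mind, but the nontransgenic siblings already cover that. What strikes me is that I'd be adjusting the strength of a treatment while always sending it everywhere. That raises and lowers exposure in targets and bystanders together. Introducing it just upstream of the target could separate them, since it would arrive there concentrated and leave to be diluted.

My bystanders are neural glia, so more bath titration could leave me blaming the heart for spinal damage, or abandoning a usable line.

I'd try the caudal vein. Metronidazole injected there can remove cardiac cells without detectable retinal depletion, probably through first-pass exposure, so neither a hundredfold overall dilution nor its access to nervous tissue should deter me. I'll pilot doses against vehicle during days 3 to 5, measure heart and retinal mCherry on day 6, and keep the lowest effective exposure. Since a normal retina can't vouch for swimming circuits, I'll inspect the brain and spinal cord as well.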